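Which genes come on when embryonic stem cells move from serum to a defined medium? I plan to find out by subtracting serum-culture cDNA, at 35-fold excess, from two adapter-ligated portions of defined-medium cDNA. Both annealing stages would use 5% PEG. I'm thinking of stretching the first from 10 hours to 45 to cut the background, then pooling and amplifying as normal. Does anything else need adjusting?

Yes, the PEG does. In embryonic stem cell subtractions left at 5%, a first hybridization exceeding roughly 18 hours gives you no amplifiable library at all. Going to 15% for the second hybridization makes a 45-hour first step work, and it boosts enrichment of a transcript absent from the driver more than tenfold.

Do your 45 hours at 5%, then combine the portions without melting them again. Add 55% PEG at a quarter of your actual pooled volume, for example 2.5 µl to 10 µl. Give that 24 hours and proceed to PCR.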